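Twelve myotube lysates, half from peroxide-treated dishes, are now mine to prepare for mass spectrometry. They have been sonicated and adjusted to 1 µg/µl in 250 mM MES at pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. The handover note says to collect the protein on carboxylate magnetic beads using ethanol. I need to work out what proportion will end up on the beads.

Counting negative charges would lead me to predict very little, but that is a poor guide to SP3, where ethanol seems to deposit unfolded protein on the beads regardless. Around 90% or more is the sensible expectation. Neither the MES nor the N-ethylmaleimide calls for a change, so I won't add base. Each 200 µl portion gets 40 µl of 50 µg/µl beads, then 400 µl of absolute ethanol. Because I haven't tried these particular lysates, I'll compare the first supernatant on a gel with a lane representing 10% loss.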